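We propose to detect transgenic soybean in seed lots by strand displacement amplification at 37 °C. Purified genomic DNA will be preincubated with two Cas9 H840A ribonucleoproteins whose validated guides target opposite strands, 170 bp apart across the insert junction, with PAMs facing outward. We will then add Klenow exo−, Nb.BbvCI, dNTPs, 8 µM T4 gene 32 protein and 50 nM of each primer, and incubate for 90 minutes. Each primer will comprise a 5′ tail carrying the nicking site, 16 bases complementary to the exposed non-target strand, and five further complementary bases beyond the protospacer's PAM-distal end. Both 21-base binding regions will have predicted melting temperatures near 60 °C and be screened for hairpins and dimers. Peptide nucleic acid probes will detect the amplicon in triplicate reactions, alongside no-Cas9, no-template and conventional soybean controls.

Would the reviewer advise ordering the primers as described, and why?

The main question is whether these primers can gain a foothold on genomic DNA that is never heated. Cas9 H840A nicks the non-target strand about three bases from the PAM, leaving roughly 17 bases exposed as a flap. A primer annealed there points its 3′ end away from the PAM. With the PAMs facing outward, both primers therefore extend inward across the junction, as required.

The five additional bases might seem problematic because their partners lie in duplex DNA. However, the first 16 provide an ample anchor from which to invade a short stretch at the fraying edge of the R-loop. That gets copying started, but where does each new strand end? Exponential amplification requires it to carry a binding site for the other primer, and the polymerase is travelling towards the second Cas9. Cas9 holds its target tightly long after cutting, and nothing in this protocol removes it. If Klenow stops at its edge, the strand will lack the sequence of the opposite flap.

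The other primer would then find partners for only its five extra bases. Five base pairs will not hold at 37 °C, especially with abundant gene 32 protein weakening the duplex. The predicted 60 °C would describe a pairing that these strands cannot offer, so the reaction risks never getting beyond linear copying.

I would advise against ordering these primers. Keep the tails and the 16 bases that bind the flap, but extend each 3′ end into the interval until the part beyond the protospacer has a predicted melting temperature of about 55 to 60 °C on its own. That will probably take around 20 to 25 bases, depending on composition.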